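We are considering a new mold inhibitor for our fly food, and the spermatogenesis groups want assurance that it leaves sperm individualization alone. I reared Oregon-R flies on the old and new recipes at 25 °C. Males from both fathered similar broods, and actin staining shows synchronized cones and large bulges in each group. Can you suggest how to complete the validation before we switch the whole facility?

Hold the switch until you have transmission electron microscopy. Brood size can hold up while many cysts fail, and synchronized cones don't guarantee that spermatids get wrapped or cleaned. That warning rests on limited evidence from mutants, so only sections will tell you whether it applies to your food.

Agree on a tolerable difference with those groups first. Then fix and cross-section testes from several males per recipe, two to four days old. Read only mature cysts, recognizable by their central location and differentiated mitochondrial derivatives with a dark major derivative. Flies on the old food will show how often unfinished cysts meet that description.

Keep two tallies. One is for cysts with multiple axonemes inside a shared membrane. The other is for cysts with large cytoplasmic remnants, which even individually wrapped spermatids can carry. Approve the recipe only if both fractions, taken per male, stay within the agreed difference.

For sample size, no failures in n distinct cysts puts the 95% ceiling near 3/n. Excluding 5% therefore takes at least 60 cysts, and more if failures cluster within males.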